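This method is for adding photocatalytic ZnO to breathable silicone membranes, electrospun coaxially with a heat-curing liquid core and a sacrificial polyvinylpyrrolidone (PVP) shell. Dispersing ZnO nanoparticles in the shell, at 5–16 wt% of its solids, cuts airflow to nearly zero after curing, UV exposure and washing. The fibers look smooth and bead-free with the shell on, so images at that stage give no warning. Much of the ZnO also washes away.

The airflow is probably lost through narrowed or closed pores between fibers. One possibility is that ZnO hinders curing and lets the cores merge once the shell dissolves. Another is that ZnO under UV makes fully cured fibers stick together.

Attach the particles after curing and washing instead. This retains more ZnO and leaves airflow little changed in most mats, although the fibers still partly fuse. At the highest loading below, mats have under half the tensile strength of plain ones, much like shell-loaded mats.

Spin with a particle-free shell. One way to cure and wash is to collect at 100 °C, hold for another 24 hours at that temperature, and rinse three times with 5 mL of ethanol. Then immerse a 6 cm mat in 9.1 mL of 0.108–0.35 mg/mL ZnO in isopropanol, a nominal loading of about 4–14 wt%. Irradiate it with 365 nm light at 5 mW/cm² for two hours.

Choose the loading for the activity you need. Mats at the low end leave no viable bacteria under UV but do not speed dye breakdown, while those at the high end degrade dye well but vary more in airflow. Supplying 22 wt% or more produces aggregates.

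Measure airflow on fully washed mats before testing activity, alongside several particle-free controls, since plain mats vary widely too. One benchmark is the commercial-mask range of 80–180 L/(m²·s) at 100 Pa. Measure particle filtration separately.

This behavior holds for ZnO under 50 nm with Sylgard 184 cores and PVP shells spun from methanol. With other particles, other curable cores, lower shell loadings or no UV step, attach particles afterward anyway if that is cheap. If switching would be costly, first compare airflow through washed mats spun with and without shell particles.

Shell loading remains an option for surfaces that need no airflow. For anything that must breathe, cure and wash first, then attach the particles.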